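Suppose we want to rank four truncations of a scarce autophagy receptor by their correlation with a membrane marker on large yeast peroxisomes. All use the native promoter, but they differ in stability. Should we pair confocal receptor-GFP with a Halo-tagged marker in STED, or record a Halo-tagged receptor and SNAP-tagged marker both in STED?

The candidates vary in a trait that can move the score independently, and such traits can reorder a ranking. Mice with spinal compression may walk worse than weaker animals, probably because pain makes them guard their steps.

Here the trait is protein level. An unstable truncation would probably give especially patchy STED profiles, whose noise depresses r. We might then assign a targeting role to a region that only stabilises the protein.

Take the first option, because a scarce protein can be locatable by STED yet too sparse to correlate. Halo labels more densely than SNAP and belongs, with STED, on the marker that defines the contour. Record GFP confocally, report its intensity beside each r, and confirm usable profiles with the least stable truncation first.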